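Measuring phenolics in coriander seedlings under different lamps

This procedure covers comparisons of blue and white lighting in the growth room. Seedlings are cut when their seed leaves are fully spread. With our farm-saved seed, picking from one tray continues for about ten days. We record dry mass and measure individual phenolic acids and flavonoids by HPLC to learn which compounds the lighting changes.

1. Germinate about 200 seeds first and fix early and late picking windows. Seedlings that look alike but become ready a week apart may differ chemically more than your treatments do.
2. Pick daily, always taking the same organs, and give each window its own bag for each tray. One shared bag could hide a response confined to one cohort.
3. Count, freeze-dry, weigh and extract each bag's contents separately. Sow generously, because each extraction needs about 0.1 g dry.
4. Model each compound with lighting, cohort and their interaction, since opposing changes can cancel in totals. Make tray a random effect, because its bags are not independent.
5. Compare lamps within cohorts and report the late share of dry mass, w. For a tray value, use C = (1 − w)E + wL, where E and L are the early and late concentrations. Recalculate with the white-light w to reveal any contribution from altered timing.

This precaution rests on limited melon evidence. Combine picks if a coriander pilot shows similar composition and responses in both cohorts.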